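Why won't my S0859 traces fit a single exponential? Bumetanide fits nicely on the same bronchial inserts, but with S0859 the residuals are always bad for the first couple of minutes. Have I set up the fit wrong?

Your fit is probably fine, given that bumetanide works. Check the early trace.

1. A small hump or shoulder is my bet. In human bronchial cultures, S0859 briefly raises current, possibly through calcium-activated chloride channels, masking early inhibition. Slow drug access can also add a lag.
2. A jump suggests an addition artefact. Check with matched vehicle, and reduce the DMSO or volume if it recurs.
3. A fast drop with a slow tail suggests a second process, such as pH adjustment. Use two exponentials only if both time constants reproduce.

Refit starting one, two and three minutes after addition. If the time constant settles, use that window throughout. Otherwise, report plateau inhibition.

If you need those early minutes, try apical CaCCinh-A01 beforehand, checking that it removes the rise and spares CFTR current. Alternatively, subtract the S0859 response of matched inserts pretreated with CFTRinh-172. This approximate correction requires that response to return to baseline, or you'll subtract real inhibition.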